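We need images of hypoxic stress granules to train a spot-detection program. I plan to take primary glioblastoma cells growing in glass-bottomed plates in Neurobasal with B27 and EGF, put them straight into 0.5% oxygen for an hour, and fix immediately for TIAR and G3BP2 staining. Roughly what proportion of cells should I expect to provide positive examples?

The word "straight" caught my eye, because it means that everything you feed the cells accompanies them into the treatment. Culture ingredients can interfere with an induced response, so the yield can't be forecast from the severity of the stress alone.

Your Neurobasal includes around 0.23 mM sodium pyruvate, and you may well get very few positive cells. The training set would then be mostly empty cytoplasm, with a temptation to label faint specks as granules.

Pyruvate can prevent these granules from forming, possibly because it is an antioxidant. About an hour before hypoxia, rinse and replace the medium with serum-free, high-glucose DMEM that has glutamine but lacks pyruvate. Remove half just before the exposure, and fix as planned. Something like two-thirds of primary cells can then be positive, though the evidence is too thin to promise that for yours. Try one plate first, including growth medium and a 1 mM pyruvate add-back, and take your negative examples from identically switched normoxic wells.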